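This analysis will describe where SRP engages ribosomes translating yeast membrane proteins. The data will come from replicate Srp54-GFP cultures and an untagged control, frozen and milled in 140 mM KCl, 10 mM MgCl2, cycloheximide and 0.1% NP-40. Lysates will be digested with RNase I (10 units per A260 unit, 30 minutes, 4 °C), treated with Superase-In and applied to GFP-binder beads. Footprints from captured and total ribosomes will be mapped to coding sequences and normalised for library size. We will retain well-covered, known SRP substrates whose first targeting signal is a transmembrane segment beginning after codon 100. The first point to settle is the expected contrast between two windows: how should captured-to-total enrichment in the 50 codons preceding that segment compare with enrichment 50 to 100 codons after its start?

I start with what selective ribosome profiling relies on. It was developed with bacterial protein factors, and assumes that the factor stays on its own ribosome through digestion. Yeast SRP contains RNA, so could RNase I strip it off? Some nicking is plausible, but Srp54 itself contacts both the hydrophobic signal and the ribosome, and cold, magnesium and cycloheximide favour keeping that complex together. Partial loss would lower the yield. Erasing the contrast would take nearly complete release, which seems unlikely with this limited digestion.

I also wonder about SRP recruited before a signal emerges. Because digestion precedes capture, upstream ribosomes cannot ride along on a shared message. Direct early binding could raise the baseline, but should survive washing less well than signal-bound SRP.

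The tunnel holds roughly 30 to 40 residues, so a 20-residue transmembrane segment is exposed about 50 to 60 codons after its start. In the preceding window, it has not even been made.

I therefore expect clearly higher enrichment 50 to 100 codons after the start, probably severalfold as a rough estimate, against a low upstream baseline. Enrichment may taper as ribosomes pass to the translocon, and the untagged control should show no such rise.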